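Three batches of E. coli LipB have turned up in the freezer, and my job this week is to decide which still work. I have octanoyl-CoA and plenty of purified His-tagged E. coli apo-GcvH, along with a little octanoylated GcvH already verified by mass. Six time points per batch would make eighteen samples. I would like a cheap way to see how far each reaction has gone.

My first thought is that 126 Da on a 16 kDa protein could never show on a denaturing gel. That assumes mobility follows mass, which is a poor assumption for a small acidic protein that binds little SDS. Octanoyl-GcvH actually moves visibly ahead of apo on 12% SDS-PAGE, although the mechanism is unsettled. A native gel of that percentage would give me a less distinct pair.

So I will stop each aliquot in SDS loading buffer, 1× final, and keep it at −20 °C. Before using those samples, I will run a blend of my two standards and tune the load and running time until I see a clean doublet. Each gel also gets apo and no-enzyme lanes.

A working batch should move material into the lower band over time. I will score that as lower / (upper + lower), ignoring LipB, and check the densitometry against known blends because the shift itself is only a qualitative readout. If anyone later wants kinetic constants, I will use reversed-phase HPLC.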